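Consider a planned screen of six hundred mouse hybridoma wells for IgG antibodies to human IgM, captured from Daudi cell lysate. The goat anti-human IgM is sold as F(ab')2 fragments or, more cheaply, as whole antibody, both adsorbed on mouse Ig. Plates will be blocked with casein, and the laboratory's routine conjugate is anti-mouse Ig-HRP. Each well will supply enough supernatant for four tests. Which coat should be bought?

Either coat will meet two versions of its target, one supplied deliberately and one arriving with the samples. Depleting a reagent of unwanted reactivity protects against the second version only if that version was well represented in the depleting material. Otherwise it may be bound and counted as a hit.

Mouse Ig adsorbents contain mostly IgG, which is probably why antibodies recognising mouse μ chains survive. With either product, the routine conjugate could score every IgM-producing well, diverting the cloning effort to false leads. Removing Fc does not alter this binding, but it does widen the choice of detector.

Because the adsorbed coat may capture mouse IgM, a strong anti-mouse signal cannot distinguish recognition from mere IgM production. Buy the F(ab')2, which permits a parallel screen with protein G-HRP. Protein G disregards IgM but would bind a coat of whole goat IgG. Check first that irrelevant mouse IgM gives background with it and that a known specific IgG remains positive. Then spend the four tests on protein G detection, the more sensitive anti-mouse detection and, for hits, isotyping and a repeat without lysate.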